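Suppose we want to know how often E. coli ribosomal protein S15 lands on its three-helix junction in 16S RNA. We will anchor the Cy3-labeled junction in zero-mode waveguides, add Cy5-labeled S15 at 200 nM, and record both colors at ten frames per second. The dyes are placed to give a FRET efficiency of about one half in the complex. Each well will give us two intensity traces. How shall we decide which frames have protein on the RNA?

Notice that the acceptor is on the protein, which can light up a well without coming near our donor. In some waveguide traces, the acceptor wanders while the donor stays flat. Protein sticking to the surface is the likely reason, although protein held on nucleic acid beyond FRET range could look identical.

Now, efficiency is A/(A + D), acceptor over total intensity. Raise A alone and the ratio can cross a cutoff midway between the states, giving you a false event. Real transfer costs the donor light, so we must insist that the donor falls.

First, look at both channels and flag traces with acceptor-only wandering. Second, remove donor blinks and bleaching, where the donor falls to background, since those drops could pass for binding. Third, estimate each flagged trace's donor intensity without FRET, D0. Try the median of the upper donor plateau. Fourth, calculate for every frame:

M(t) = A(t) × [D(t) − D0]².

If the donor hasn't moved, the square is nearly zero. Binding makes both factors large.

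Fifth, choose one threshold per trace and call everything above it bound. Read the bound level of M where stray light is weakest, because that light inflates it. A half-occupied frame works out to between an eighth and a quarter of this level, so start there, provided you clear the noise. Finally, overlay the calls and check that the channels step in opposite directions at both ends of each event.

This works for S15 even with strong stray signal, but it hasn't been shown to beat manual adjustment for accuracy. So keep the midpoint where the states are well separated and the background-subtracted baseline stays clearly beneath it. Everywhere else, use M, or move the cutoff yourself and confirm the opposing steps.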